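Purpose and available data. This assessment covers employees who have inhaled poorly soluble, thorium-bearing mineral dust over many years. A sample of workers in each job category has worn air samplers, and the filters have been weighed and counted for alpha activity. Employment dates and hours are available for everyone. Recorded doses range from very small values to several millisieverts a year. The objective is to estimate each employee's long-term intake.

Most analysts would first multiply job-average concentration by hours and a standard breathing rate. That can understate intake severalfold, with nothing in the air records to reveal it.

We will keep this calculation after verifying sampler efficiency at the measured particle size, correcting self-absorption and checking workload. We will use arithmetic means and review groups whose geometric standard deviation reaches 2.5.

The decisive check will be bioassay of workers with long service, suspected abnormal intakes or annual doses approaching 5–6 mSv. Provided expected signals exceed detection limits and background in unexposed controls, we will repeatedly measure 24-hour urinary thorium and, where feasible, lung burden. Each net result will be divided by the current ICRP model prediction for 1 Bq/day over that worker's exposure, assuming Type S absorption, nose breathing and measured particle size. This gives intake in Bq/day for comparison with air estimates over matching years.

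Gaps that survive varied model assumptions will trigger investigation and individual reassessment. Whether air corrections alone close such gaps is untested. For low-dose workers, corrected air estimates will stand.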